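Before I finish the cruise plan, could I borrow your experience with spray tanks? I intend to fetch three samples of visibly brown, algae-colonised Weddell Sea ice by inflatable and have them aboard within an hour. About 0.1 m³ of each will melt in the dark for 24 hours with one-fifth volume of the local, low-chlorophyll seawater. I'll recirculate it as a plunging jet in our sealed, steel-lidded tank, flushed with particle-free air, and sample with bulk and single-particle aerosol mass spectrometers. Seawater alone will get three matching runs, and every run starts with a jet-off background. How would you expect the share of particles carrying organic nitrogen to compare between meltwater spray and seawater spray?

Visibly brown sea ice holds algae, bacteria and their exudates at concentrations far above those of low-chlorophyll seawater. Melting releases this material, and osmotic stress adds cell contents, including proteins, amino acids and other nitrogenous solutes. The added seawater dilutes it only slightly, and a cold, dark day is unlikely to consume most of it. Bubbles from the jet then collect the surface-active fraction and transfer it to the spray.

Contamination from the inflatable, ship or tank could also add organic matter. However, the sealed, flushed tank and jet-off background address airborne exhaust, while the seawater runs share the same pump and walls. Contamination peculiar to the ice would escape those controls, but it would have to rival the biological load in about 100 litres of brown ice. Fuel and oil are also mostly hydrocarbons, with recognisable spectra and little nitrogen, so they are an unlikely explanation for an organic nitrogen difference.

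Salinity is a more substantial difference. The melt will be roughly 10 g/kg against about 34 for seawater, which changes bubble behaviour, particle numbers and dry sizes. Less salt also raises the organic fraction of each particle and can make nitrogen fragments easier to detect. Yet that roughly threefold change accompanies an algal biomass difference likely to be tens of times or more. It should affect the size of the contrast without reversing it, and comparing similar particle sizes will help.

The meltwater spray should therefore show a clearly larger share of particles carrying organic nitrogen, plausibly by severalfold as a rough estimate, with variation among the three ice samples. The single-particle instrument should find more mixed salt and organic particles with CN⁻ and CNO⁻ signals, supported by stronger nitrogen-containing organic fragments in the bulk spectra. Seawater spray should be dominated by sea salt, with a smaller nitrogen-bearing share.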